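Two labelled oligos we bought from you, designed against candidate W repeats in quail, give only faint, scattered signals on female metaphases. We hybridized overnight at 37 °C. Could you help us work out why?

My best guess is that the targets are too sparse or dispersed for singly labelled oligos. A repeat can be strongly female-enriched without forming the large tandem array needed for a bright spot. The other main possibilities are excessive stringency and poor access to the compact W heterochromatin.

The quickest test is to run female and male slides together, including a proven repeat oligo, such as a telomere probe, with the same dye. If that control is also weak, use fresh slides, clear cytoplasm with a brief pepsin treatment, and denature for about two minutes at 70 to 72 °C in 70% formamide, 2x SSC.

If only your probes are weak, check the stringency. Overnight at 37 °C is reasonable, but 50% formamide and hot washes can be too much for short oligos. Try 20 to 30% formamide with about 2 ng/µl probe, then wash in 2x SSC at room temperature and at 37 °C.

Similar scatter in both sexes suggests background or a shared dispersed repeat. Before reordering, compare female and male read counts and check for tandem arrays in long reads, if available. Use several birds per sex if you can, since a variable autosomal array can mimic female enrichment. If you need new candidates, try the most abundant female-biased families before rarer ones, and include a few abundant tandem families regardless of bias, because autosomal copies can mask a W block in the counts. For a modest but W-specific target, use a pool of oligos or a hapten-labelled PCR probe with signal amplification. C-banding afterwards will help confirm which chromosome is the W.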